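An anatomist tracing cortical neurons that project to the lower brain would naturally assume that unlabelled ones project within the forebrain. But small injections miss the earliest-born group. Those cells land in the wrong class, and the apparent birth order can reverse.

A physiologist deleting a receptor with Htr3A-Cre makes a related assumption, that every marked neuron has lost it. Many haven't, for reasons unknown, and pooling them dilutes the effect. Each scientist has trusted a tool to reach its whole target population.

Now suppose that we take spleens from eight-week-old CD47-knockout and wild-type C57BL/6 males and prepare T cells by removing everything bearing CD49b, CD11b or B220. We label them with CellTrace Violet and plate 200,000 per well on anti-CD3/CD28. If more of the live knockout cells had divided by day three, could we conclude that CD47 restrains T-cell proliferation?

Again we are naming cells by what a tool failed to pick up, so its misses enter our average. The cocktail is our tracer, and immature NK cells, lacking all three markers, are our overlooked neurons. Knockout spleens contain more of them. They also divide in these cultures, more so in knockouts, so here pooling could manufacture an effect. We couldn't yet say whose division we had seen.

To find out, stain both genotypes for CD3, CD4, CD8 and NK1.1, once before labelling and again at harvest. Seed equal numbers of CD3+ cells, and read division within NK1.1-negative CD4+ and CD8+ gates. A true T-cell difference should persist there, and after further purification of both groups.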